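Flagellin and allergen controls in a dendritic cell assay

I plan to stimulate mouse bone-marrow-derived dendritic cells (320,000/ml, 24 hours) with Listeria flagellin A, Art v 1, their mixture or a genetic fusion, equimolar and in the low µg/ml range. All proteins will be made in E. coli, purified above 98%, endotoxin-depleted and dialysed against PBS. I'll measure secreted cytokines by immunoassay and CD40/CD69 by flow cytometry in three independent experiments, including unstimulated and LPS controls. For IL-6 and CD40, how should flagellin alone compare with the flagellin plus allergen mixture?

The two conditions contain the same amount of flagellin, so any difference has to come from the free allergen or something carried with it. As a rough example, 3 µg/ml of a 30 kDa flagellin is 100 nM, matched by a little over 1 µg/ml of Art v 1. That is around 200 million molecules of each per cell, far more than the cells have receptors for, and uptake is unlikely to exhaust either in 24 hours. Art v 1 is not a TLR5 ligand or a protease, and when made in E. coli it lacks the plant glycans that might engage lectin receptors. It has no obvious way to compete with flagellin or amplify its signal.

Cell death could distort both readouts, but to separate these groups the added allergen would have to kill an appreciable fraction of cells, roughly tens of percent. An extra microgram or so of purified, dialysed protein is tiny beside the several mg/ml in typical serum-containing medium. Flagellin reaching the cytosol can trigger pyroptosis, but free protein gets there inefficiently, and both groups would share that effect. Your cell density is also too low for nutrients to run out in a day.

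Residual endotoxin deserves a thought because these cells often respond much more strongly through TLR4 than TLR5. At a rough 0.1 EU/µg, the allergen would add about 10 pg/ml of LPS, near the threshold of a response, and good depletion gives less. Your allergen-only wells will reveal any substantial contribution.

I would expect flagellin alone and the mixture to give about the same IL-6 and CD40, probably both modestly above unstimulated cells and below LPS, with allergen alone near baseline. The mixture is therefore a sound comparator for testing what physical fusion adds.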